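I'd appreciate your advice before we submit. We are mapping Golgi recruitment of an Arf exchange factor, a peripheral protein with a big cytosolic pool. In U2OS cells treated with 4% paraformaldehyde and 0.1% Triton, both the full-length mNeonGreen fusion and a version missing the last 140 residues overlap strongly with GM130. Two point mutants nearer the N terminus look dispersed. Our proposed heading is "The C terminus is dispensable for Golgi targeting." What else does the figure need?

It needs the percentage of each construct on the Golgi in live cells. Triton can extract cytosolic protein even after fixation, so your truncation could have several times less on the Golgi and still overlap beautifully with GM130. It might be just as impaired as the point mutants. Conversely, those mutants might have lost real Golgi association during preparation.

I would proceed as follows.

1. Prepare dishes with all four constructs and with unfused mNeonGreen. Select comparable expression, close to the endogenous level.
2. Mark the Golgi by incubating with 1 µM BODIPY TR ceramide–BSA complex at 37°C for 30 minutes. Rinse, then chase for another 30 minutes.
3. Keep the cells alive at 37°C on the confocal. Make sure the cytosol registers above background and no Golgi pixels saturate.
4. Generate the Golgi region from the red channel alone, trying its mean plus five standard deviations first. Threshold the green channel at its mean for cell outlines. Look over the results and settle on a single rule for all dishes.
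5. Remove background, then take 100 × integrated green signal in the Golgi / integrated green signal in the entire cell. Gather around 20–30 cells per construct from independent transfections.
6. Plot the mutants beside wild type and the unfused control, which accounts for cytosol within the region. Even wild type may have only a small minority on the Golgi.
7. Process the dishes as before and compare appearances. Labs have had conflicting experiences, so don't presume either error applies to your constructs.
8. Inactivate the endogenous factor and test rescue of both secretion and Golgi morphology. Poor recruitment can leave partial function, and crude membrane fractionation won't confirm correct targeting.

Keep your heading if the truncation matches wild type live. Meanwhile, write: "The truncation is detectable at the Golgi after fixation; whether the C terminus is required for efficient targeting remains unresolved."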